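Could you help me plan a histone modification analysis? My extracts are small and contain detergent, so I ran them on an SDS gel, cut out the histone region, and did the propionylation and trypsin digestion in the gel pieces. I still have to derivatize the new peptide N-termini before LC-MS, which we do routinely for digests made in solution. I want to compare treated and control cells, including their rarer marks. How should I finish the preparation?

Above all, label with a stronger phenyl isocyanate (PIC) stock than you would use in solution. Add 3 µl of fresh 5% (v/v) PIC in acetonitrile per 10 µl of buffered peptides, and incubate for 90 minutes at 37 °C. Handle PIC in a fume hood.

The in-solution recipe, 1% for 60 minutes, leaves gel-extracted peptides partly unlabeled. Their signal divides between two forms, so your rarer marks may disappear. Don't assume that extra time alone will recover them.

To get the peptides ready, extract with 50% and then 100% acetonitrile, leaving out formic acid because it impairs labeling. Concentrate below 3 µl, bring to 9 µl with water, and add 1 µl of 1 M triethylammonium bicarbonate for pH 8.5. After labeling, add 8 µl of 1% trifluoroacetic acid, dilute the acetonitrile, and desalt.

These conditions rest on one laboratory's experience, so try a spare band first. Search it with N-terminal PIC (+119.0371 Da) as a variable modification to see what remains unlabeled.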